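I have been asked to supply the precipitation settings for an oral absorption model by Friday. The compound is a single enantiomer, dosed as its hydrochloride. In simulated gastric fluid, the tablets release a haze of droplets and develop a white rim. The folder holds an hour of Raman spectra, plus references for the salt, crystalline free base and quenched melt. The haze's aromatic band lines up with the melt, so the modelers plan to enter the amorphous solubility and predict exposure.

That solubility input assumes the haze stays disordered. If it crystallizes, the model could overpredict dissolved drug and exposure. The band only argues against the crystals in this folder. Another polymorph could sit at the melt's position and even preserve the droplets' shape, so I need independent evidence about order before choosing a value.

Today I can overlay the full spectra, including 2850–3100 cm⁻¹, looking for shifts or shoulders missing from the melt. Then I need fresh, replicated runs. I will measure the tablet surface, haze and rim separately, while wet, every few minutes. I will log pH too, since the salt could shift it and redissolve the product.

Enantiopure crystals lack an inversion center, which makes second harmonic generation suitable. I will look for a narrow peak at half the excitation wavelength, rotate the polarization over dark areas, and overlay Raman maps to identify leftover salt. Suspect material goes for powder diffraction, although drying may alter it.

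I will use amorphous solubility only where and when the full spectrum matches the melt and no order appears. Otherwise, the model needs a crystallization step and that form's solubility.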